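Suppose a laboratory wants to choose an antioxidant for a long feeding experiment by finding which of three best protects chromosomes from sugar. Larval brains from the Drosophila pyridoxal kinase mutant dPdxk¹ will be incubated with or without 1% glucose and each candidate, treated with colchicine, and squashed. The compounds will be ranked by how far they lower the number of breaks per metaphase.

The usual approach assumes that colchicine arrests every group alike, but in glucose about two fifths of this mutant's mitotic cells keep their spindles. Before ranking compounds, immunostain parallel brains from each group for tubulin. If spindles survive, give all groups 1.7 mM tyrosine throughout the incubation, which roughly halves the resistance. Tyrosine has no detectable effect on breakage, but the evidence is limited, so confirm this against brains without it. Pyridoxal phosphate also improves arrest, yet it suppresses the very breakage the antioxidants must act on. Keep it for rescue controls.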